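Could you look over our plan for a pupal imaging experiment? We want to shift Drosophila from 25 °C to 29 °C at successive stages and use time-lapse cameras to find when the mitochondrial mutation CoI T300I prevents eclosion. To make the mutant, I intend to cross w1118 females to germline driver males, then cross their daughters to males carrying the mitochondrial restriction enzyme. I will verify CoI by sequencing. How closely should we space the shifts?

First, establish whether your founding females have the original mutant's mitochondrial haplotype. The eclosion block needs both T300I and leucine at CoIII residue 109, which is harmless alone. The w1118 tested, like most surveyed stocks, has proline and rescues the mutation. As written, your crosses will probably give pupae that emerge under every shift schedule, despite a correct CoI sequence.

Read the entire mitochondrial coding region of your w1118 and driver cultures, and compare it with the original mutant or its parent if obtainable. Select the nearest match in which every copy encodes leucine. The original donor was a driver stock, so yours may qualify, but its name is no guarantee. If it does, cross driver females directly to enzyme males and follow their daughters. A driver used as the father contributes no mitochondrial DNA.

Check that recovered lines are homoplasmic at both sites, and backcross them and a donor control to a common nuclear background. Then confirm failed eclosion at constant 29 °C. Begin with daily shifts and refine around the sensitive interval.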